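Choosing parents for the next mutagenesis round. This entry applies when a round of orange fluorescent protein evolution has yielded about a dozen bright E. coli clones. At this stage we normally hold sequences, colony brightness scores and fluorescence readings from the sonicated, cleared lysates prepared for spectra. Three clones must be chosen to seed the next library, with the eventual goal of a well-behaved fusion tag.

1. Do not select on the existing lysates. Sonication can suspend bright aggregates, so you could carry poor solubility into the whole library.
2. Regrow replicates under identical conditions, with mEGFP and empty vector, to control for lysis and background.
3. Rock cells in B-PER (4 mL per wet gram) for 15 minutes at room temperature. Never sonicate these samples, because the point of mild detergent is to open cells while leaving aggregates able to pellet.
4. Reserve some lysate, centrifuge the remainder above 20,000 × g for 10 minutes, and resuspend the pellet to equal volume so that readings are comparable.
5. Calculate S/(S + P) from blank-corrected, linear supernatant and pellet fluorescence. The ratio separates extractability from brightness. S + P should approximate the reserved lysate.
6. If mEGFP stays in the pellet, repeat with a freeze-thaw for all clones, since unbroken cells mimic aggregation.
7. Advance the bright clones with the highest ratios.
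8. On first use, compare against sonicated portions, because the evidence is informal and other groups report mixed outcomes.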